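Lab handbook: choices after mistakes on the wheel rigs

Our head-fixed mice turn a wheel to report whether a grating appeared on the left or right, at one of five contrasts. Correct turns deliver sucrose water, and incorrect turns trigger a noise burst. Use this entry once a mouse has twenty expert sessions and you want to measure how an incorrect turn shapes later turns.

1. Code earlier turns within sessions as right +1 and left −1, in separate win and error columns, zero elsewhere. This distinguishes the outcomes' effects.
2. Regress choice logistically on session, contrast and seven lags of both columns. Treat this as provisional, because disengaged, one-sided runs can make switching (negative error weights) read as repeating.
3. Plot error weights against lag, and repetition against error streak length. A positive plateau or a rising repetition curve, respectively, signals contamination.
4. **Base the primary analysis on a GLM-HMM**, a hidden Markov mixture of logistic choice models, because trimming misses mid-session episodes. Use contrast and bias inputs, multiple starts, and held-out likelihood to select one to four states.
5. Label trials at posterior 0.8, calling states with steep psychometric curves engaged. Refit each class without recomputing lags, so histories remain real. Report pooled and split weights, intervals and error counts.
6. Repeat step 3 on engaged trials, then process simulated state-switching mice lacking history effects. Splitting can itself produce switching, and support for the reversal is limited to one task.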